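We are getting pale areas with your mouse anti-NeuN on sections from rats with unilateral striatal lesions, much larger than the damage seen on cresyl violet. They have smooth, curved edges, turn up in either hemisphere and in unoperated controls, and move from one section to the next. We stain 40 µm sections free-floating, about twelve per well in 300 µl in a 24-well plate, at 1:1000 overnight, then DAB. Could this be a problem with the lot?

The lot is unlikely to be the cause. Smooth-edged patches that move between sections and appear in controls usually mean sections are overlapping and shielding each other from reagent, and twelve in 300 µl is very crowded. In order of likelihood:

1. Sections are stacking or folding. Use three or four per well in 500 µl, or twelve in 2 to 3 ml in a six-well plate, on a shaker fast enough to move them. Do this at every step, including washes and DAB, and keep the primary at 1:1000.
2. Sections are breaking the surface or trapping bubbles. Keep them submerged, seal the plate overnight and brush off bubbles after the peroxide quench.
3. Sections are sticking to the wall or drying during changes. Transfer them promptly, one well at a time, or use mesh inserts.

To check, run a few control sections singly in 500 µl beside one crowded well, using the same antibody dilution. Even staining in the single sections clears the lot. If those are still patchy, try fresh secondary and ABC, and send us images and the lot number so we can investigate.

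Please don't measure lesions from the affected sections, and stain a spare series instead. True neuronal loss should stay in the same place across adjacent sections and correspond to the cresyl violet damage.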